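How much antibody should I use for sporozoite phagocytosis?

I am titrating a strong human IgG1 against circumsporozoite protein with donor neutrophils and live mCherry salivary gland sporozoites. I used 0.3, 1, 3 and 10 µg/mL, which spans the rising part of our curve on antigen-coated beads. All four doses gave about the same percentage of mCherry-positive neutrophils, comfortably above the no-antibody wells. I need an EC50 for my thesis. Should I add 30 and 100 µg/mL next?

Go down instead. A flat response well above background suggests that even your lowest dose is saturating. Recombinant protein on beads can make an antibody look far weaker than it is on the parasite, where robust uptake is possible at a tenth or less of the lowest dose that beads detect. Adding more also makes interpretation harder, since potent antibodies can kill sporozoites outright at around 10 µg/mL.

Try 0.04, 0.2, 1, 5, 25 and 125 ng/mL. Give about 10,000 sporozoites per well 25 minutes with antibody at 37°C, add the same number of neutrophils, spin them together, and allow 25 minutes more. Use identical volumes and parasite counts throughout, because antibody supply can become limiting. Keep your no-antibody wells, and include an Fc-silent version such as N297G if you have one. It should sit at background.

Those six doses are an informed guess, as the live-parasite curve is poorly mapped. Once you see where uptake falls away, repeat with closer spacing there and fit your EC50 from that run.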